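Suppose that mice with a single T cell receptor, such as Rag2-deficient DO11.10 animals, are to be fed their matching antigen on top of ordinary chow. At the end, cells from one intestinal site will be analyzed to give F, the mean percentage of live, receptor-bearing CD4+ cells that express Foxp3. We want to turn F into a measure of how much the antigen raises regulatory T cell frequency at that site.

Let B be the percentage that the site would show without antigen, and D the change caused by feeding. Then F = B + D, so D = F − B.

It is tempting to replace B with S, the untreated splenic percentage. That gives

F − S = D + (B − S).

The estimate is therefore wrong by the whole gap between untreated gut and spleen. In chow-fed Rag2-deficient DO11.10 mice, S is close to zero and the thymus has no Tregs, yet B can exceed the wild-type gut percentage. Substantial induction can thus appear even when D is zero.

B cannot be borrowed from a publication, because results vary by laboratory and the pattern isn't established for other receptors. Measure both B and S in your own untreated colony. If B clearly exceeds S, splenic sampling misses a background.

B also depends on the tissue and partly on the diet, which fixes the choice of control. Obtain it from the same intestinal site in mice eating the same base diet without antigen, and report F − B in percentage points.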